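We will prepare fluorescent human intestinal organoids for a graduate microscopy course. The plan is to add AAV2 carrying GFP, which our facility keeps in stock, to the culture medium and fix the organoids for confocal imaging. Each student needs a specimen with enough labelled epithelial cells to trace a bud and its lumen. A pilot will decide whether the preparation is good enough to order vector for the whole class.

The pilot will have three arms: AAV2, AAV6 and no vector. Both vectors will carry the same GFP cassette and be added to a few wells at the same dose, starting from 100,000 vector genomes per cell. We will image at 72 hours and about a week.

We include AAV6 because an AAV2-only pilot could not distinguish poor access from an unsuitable vector. In human stem-cell-derived kidney organoids, AAV6 gives broad fluorescence by three days, while AAV2 gives little and AAV9 essentially none. That gap persists in monolayers grown from the organoids, so penetration alone cannot account for it. Intestinal cells may rank the vectors differently.

The primary outcome will be the fraction of epithelial cells that are GFP-positive, with the threshold set on untransduced organoids. We will count in co-stained sections, since an overall glow can conceal unlabelled cells, and will also score organoid health.

Fragmentation and microinjection will wait for this comparison. We will order AAV6 for the class if it clearly labels more epithelium without damage, and otherwise retain AAV2.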